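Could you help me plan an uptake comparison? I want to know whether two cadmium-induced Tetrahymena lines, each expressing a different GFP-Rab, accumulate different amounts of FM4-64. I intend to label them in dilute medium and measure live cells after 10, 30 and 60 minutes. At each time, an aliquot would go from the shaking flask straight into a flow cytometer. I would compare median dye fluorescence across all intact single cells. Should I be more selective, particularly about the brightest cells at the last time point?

A cell's dye signal includes every labeled compartment, so any compartment created during sample preparation becomes part of the measurement. That matters when live Tetrahymena are immobilized in polymer under a coverslip, where they can develop apparent multivesicular phagosomes that accumulate FM4-64. The reason is unsettled, and the evidence that affected cells increase as slides age is qualitative.

Your cells swim in the flask until you measure them. They are never mounted, so mounting cannot contribute to their brightness, and your usual analysis applies.

1. Grow both lines to similar densities and match the medium, temperature and cadmium induction.

2. Prepare cells with neither fluorophore, with GFP alone and with dye alone. Use them to establish background and compensation, and check that your brightest sample stays within the detector's range.

3. Give both lines the same dye concentration, staggering the starts so that each aliquot can be read at its intended time.

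4. Run each aliquot promptly, with identical settings and fluidics suitable for cells this large.

5. Gate out debris and aggregates using scatter and pulse shape. Keep intact single cells however bright they are. Normal food vacuoles and posterior clumps of endosomes are no grounds for rejection.

6. Subtract the median of the matching dye-free sample from each labeled sample's median. Repeat with independent cultures, and treat the cultures as your replicates.

7. Describe the result as total cell-associated dye, because the cytometer does not distinguish endosomes from food vacuoles or labeled surface membrane.

Your time points record how long swimming cells have had to take up dye, which is the variable you want to study. Trimming off the bright cells would remove part of that uptake. Go ahead with all intact single cells at all three times.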